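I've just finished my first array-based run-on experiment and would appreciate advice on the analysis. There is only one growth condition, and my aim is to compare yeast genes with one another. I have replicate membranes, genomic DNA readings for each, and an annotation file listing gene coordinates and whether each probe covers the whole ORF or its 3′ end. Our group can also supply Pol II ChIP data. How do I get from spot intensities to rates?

Your biggest job is to remove the part of the length trend that the assay creates. Dividing by genomic DNA looks sufficient, but long genes still come out weaker than their polymerase occupancy suggests. You may notice a jump where the probe design switches. Repairing only that leaves the gradual decline, and short genes still rank too high.

First, divide each membrane's run-on readings by its genomic DNA readings, then normalize and average the replicates. Resist dividing by gene length as well.

Second, ask for coding-region ChIP from cells grown like yours, preferably on identical probes. It bypasses run-on labeling, so it serves as your reference for the true trend.

Third, keep the genes measured by both methods and turn each set of log2 values into z-scores. Write down the run-on log2 mean M and standard deviation S.

Fourth, sort genes by probe design. Inside each design, run lowess of z against ORF length L, giving R(L) for run-on and C(L) for ChIP. Try a 20% span and increase it if the lines are jagged.

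Fifth, calculate B = R(L) − C(L). Working from smooth lines lets each gene keep its own departure from ChIP, which also detects idle polymerases. Your fold distortion is 2^(B × S), and if that is about one everywhere, no correction is needed.

Sixth, rank genes by 2^((run-on z − B) × S + M).

Finally, replot against length. You should see ChIP's trend and no added jump. Check Spearman correlations with independent Pol II occupancy and H3K36me3 before and after, because this approach has been explored on just one platform.

If suitable ChIP proves unavailable, subtract R(L) alone and present uncorrected ranks too. That fallback is untested and erases any real trend. Either way, you are assuming uniform elongation speed, and double-stranded probes will include antisense signal.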